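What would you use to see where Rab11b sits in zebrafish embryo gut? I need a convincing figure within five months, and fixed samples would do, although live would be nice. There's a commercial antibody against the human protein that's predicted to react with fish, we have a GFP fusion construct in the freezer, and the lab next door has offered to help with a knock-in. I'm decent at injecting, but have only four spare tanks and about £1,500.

I'd use your GFP fusion, provided the tag is N-terminal, since Rab11b needs its C-terminus for prenylation. Put it in a Tol2 vector with a gut promoter such as cldn15la, and inject about 25 pg each of plasmid and transposase mRNA. Image dim mosaic cells at 4 to 5 days, live or in phalloidin-stained sections, across three clutches. Expect subapical puncta. This needs no extra tanks. Check expression data for both fish copies, rab11ba and rab11bb, in gut at that age.

- The antibody may also recognise Rab11a, which could give the same puncta even where Rab11b is scarce. Count it as evidence only if gut staining disappears in crispants for both copies.
- The knock-in is best if you need endogenous levels, but three months to breeding plus founder screening makes it tight. Start it now alongside, using your four tanks.

A GDP-locked S25N version makes a cheap control, as it should lose most of the subapical puncta.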